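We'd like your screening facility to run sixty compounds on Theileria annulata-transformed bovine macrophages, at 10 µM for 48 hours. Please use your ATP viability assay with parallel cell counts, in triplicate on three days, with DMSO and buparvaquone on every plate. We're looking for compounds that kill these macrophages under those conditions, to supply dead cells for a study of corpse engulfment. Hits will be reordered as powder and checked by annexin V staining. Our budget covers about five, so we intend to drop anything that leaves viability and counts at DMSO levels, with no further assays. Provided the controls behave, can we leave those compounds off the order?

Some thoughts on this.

What would make dropping a compound a mistake? It would have to kill a useful share of these macrophages at 10 µM within 48 hours, yet leave both readouts at DMSO levels. I look for ways that could happen.

Could the ATP assay hide death? A compound might raise ATP per cell or disturb the luciferase signal. But the counts are independent of that chemistry. Could the counts include corpses? They might, but dead cells lose their ATP. Both errors would have to coincide and land on the control values across three days. That seems unlikely to me.

What about cells in early apoptosis? They can keep their ATP and still be counted. But these transformed cells divide steadily. A culture heading into widespread death would usually fall behind DMSO over two days. Death that only begins at the very end would give few corpses at the chosen harvest time.

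Does the parasite change my reading? A compound could harm Theileria before the host cell shows it. Buparvaquone itself tends to stop proliferation before much death appears. That would matter in a search for antiparasitic drugs. Here the goal is dead macrophages under fixed conditions, so a slow effect is no real loss.

Could neighbors eat the corpses and conceal the killing? They might clear a few. Substantial killing would still lower the count and total ATP. And could a hit merely arrest growth? Yes, but that concerns the compounds being ordered, and the planned annexin V staining addresses it.

So can the inactive ones be left off? Yes, I am confident that is sound for this purpose. If the controls behave, drop the compounds that match DMSO on both measures, with no further assays. Spend the budget on the five or so strongest hits.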